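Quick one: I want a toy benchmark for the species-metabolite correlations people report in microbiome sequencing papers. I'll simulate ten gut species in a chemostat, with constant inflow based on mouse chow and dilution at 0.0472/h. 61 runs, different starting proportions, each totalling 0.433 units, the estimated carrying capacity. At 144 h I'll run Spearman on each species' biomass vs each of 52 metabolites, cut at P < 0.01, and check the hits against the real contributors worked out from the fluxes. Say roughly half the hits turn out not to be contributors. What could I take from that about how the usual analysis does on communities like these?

If this benchmark misled me while every simulation ran properly, I'd look first at the answer key. Correlation responds to differences between runs, so a species with a large but constant flux needn't explain any of them. The chemostat also forgets old production, with a residence time of about 21 h. I'd therefore want contributors defined by their share of variation in final concentration, counting both uptake and secretion and allowing for washout. With all the fluxes available, that is straightforward, and hits involving species that never exchange the metabolite remain noncontributors under any threshold.

Next I wonder whether the runs could converge, leaving Spearman to rank numerical noise. At 0.0472/h, 144 h is about 6.8 turnovers. That clears the original medium, but species growing near the dilution rate retain their starting differences much longer. Erasing those down to solver precision seems unlikely, and the endpoint spread would show it.

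Could chance supply the wrong hits? There are 520 tests, so I'd expect at most about five from true nulls. That matters if I get only ten hits, but explains little if I get several dozen or more. The rest would be real associations arising through competition, cross-feeding and a shared carrying capacity. Those are part of what I'm trying to benchmark.

So, given a reasonable number of hits, I'd take the result at face value: in communities like these, a significant species-metabolite correlation is only about a coin toss as evidence of direct contribution, even with exact biomass, identical diet and no measurement noise. More samples wouldn't remove the indirect associations. The hits may still be enriched for contributors, so I'd report the contributor base rate and the fraction missed. I'd keep the 50% figure specific to this model, since real guts could give a different rate.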